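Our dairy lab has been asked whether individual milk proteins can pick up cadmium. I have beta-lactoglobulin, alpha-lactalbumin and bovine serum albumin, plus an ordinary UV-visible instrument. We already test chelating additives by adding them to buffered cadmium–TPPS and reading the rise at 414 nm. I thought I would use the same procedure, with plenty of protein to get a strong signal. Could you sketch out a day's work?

Your additive procedure needs one important change, which is to include 0.1% SDS. A protein can remove the cadmium and then bind the emptied dye, moving its absorbance to longer wavelengths. The spectrum then resembles unreacted complex, and you would wrongly record no binding. Generous amounts of protein are likely to hide the signal further, whereas SDS suppresses the dye's association with protein.

Start the morning by finding out how large this effect is. In 50 mM HEPES–NaOH at pH 8.0, scan 2 µM TPPS with no cadmium, first by itself and then with each protein at the highest concentration you will use. Repeat the set in 0.1% SDS. Your working level is the minimum that leaves the peak at 414 nm, bearing in mind that less than 0.1% may not suffice. There is little evidence on how well that figure transfers between proteins, so check all three.

Next, prepare the test solution in the same buffer, with final concentrations of 2 µM TPPS and 6 µM cadmium sulfate. Wait for the complex to show at 432 nm, and then add the SDS. Introduce each protein at about 0.05 mg/mL and record from 400 to 450 nm. Compared with a protein-free cuvette, a binder gives more absorbance at 414 nm and less at 432 nm.

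Run the controls in the afternoon. Lysozyme at 0.1 mg/mL should leave the complex intact. Spike each milk protein mixture with excess EDTA, which should bring out the 414 nm peak. If it does not, mark that sample inconclusive and revisit the SDS level.

Report only whether binding was detected. These proteins may not stay folded in SDS, weak or sluggish binding can be overlooked, and the extra cadmium can occupy sites without freeing dye. Before anyone relies on a positive or a negative, arrange isothermal titration calorimetry with neither TPPS nor detergent present.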